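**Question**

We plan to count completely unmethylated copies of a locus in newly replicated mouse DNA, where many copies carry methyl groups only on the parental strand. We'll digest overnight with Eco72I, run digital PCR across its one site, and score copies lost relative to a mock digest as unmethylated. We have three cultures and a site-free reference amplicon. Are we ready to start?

**Best answer**

Your count needs a minimally modified target to stay inert for hours. Reduced sensitivity can pass for none until exposure is prolonged. Proteins carrying the "blind" C450A light sensor, for instance, can still switch under overnight illumination.

Here the parental methyl faces overnight nuclease. Any such copies destroyed would be scored as unmethylated, exaggerating methylation loss.

On short duplexes, Eco72I cuts about half of hemimethylated DNA, whichever strand is methylated, at 1.8 units per pmol for 16 hours at 37 °C. Genomic DNA may differ, so check first. Make amplifiable standards with your locus's flanks, methylated on neither strand, each strand alone, and both. Digest them separately in matching amounts of carrier DNA lacking your amplicon. If the hemimethylated standards lose copies, don't report all missing copies as unmethylated.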